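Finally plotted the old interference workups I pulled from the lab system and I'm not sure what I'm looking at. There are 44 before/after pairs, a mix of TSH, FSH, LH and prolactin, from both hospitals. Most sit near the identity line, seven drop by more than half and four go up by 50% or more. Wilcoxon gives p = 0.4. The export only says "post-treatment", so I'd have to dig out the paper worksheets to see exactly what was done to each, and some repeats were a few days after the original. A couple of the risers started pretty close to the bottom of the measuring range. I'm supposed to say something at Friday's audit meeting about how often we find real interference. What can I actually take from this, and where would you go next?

You can say how often results changed, but not yet how often interference was real. For Friday, I'd say: "Of 44 selected workups, seven (16%) fell by more than half and four rose by at least 50%. Confirmation is under review." Ignore the Wilcoxon, which tests for an overall shift and says little about a few affected samples.

The seven falls are your best candidates, but their meaning depends on treatment. Prolactin falling after PEG suggests macroprolactin, whereas TSH and gonadotropins can drop substantially with PEG even in normal sera. Unchanged results don't exclude interference either.

The two low risers may just be imprecision, so check their absolute changes. For the others, consider a fresh draw or between-run variation, a dilution correction error, or an effect of the blocker itself, before true negative interference. Heterophile blocking tubes can falsely raise LH on a Beckman Access or DxI, so if any riser fits that description, suspect the tube unless a second platform supports the higher value.

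Pull those eleven worksheets first, noting treatment, analyzer, whether it was the same specimen and run, and any second-method result. Classify each as confirmed, probable, likely artifact or unresolved, then do the other 33 as time allows. Replot as after/before ratio on a log scale against starting concentration, marked by analyte and treatment. If the risers share one assay and blocker, put ten or so ordinary sera through that combination, since an artifact may affect only some.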